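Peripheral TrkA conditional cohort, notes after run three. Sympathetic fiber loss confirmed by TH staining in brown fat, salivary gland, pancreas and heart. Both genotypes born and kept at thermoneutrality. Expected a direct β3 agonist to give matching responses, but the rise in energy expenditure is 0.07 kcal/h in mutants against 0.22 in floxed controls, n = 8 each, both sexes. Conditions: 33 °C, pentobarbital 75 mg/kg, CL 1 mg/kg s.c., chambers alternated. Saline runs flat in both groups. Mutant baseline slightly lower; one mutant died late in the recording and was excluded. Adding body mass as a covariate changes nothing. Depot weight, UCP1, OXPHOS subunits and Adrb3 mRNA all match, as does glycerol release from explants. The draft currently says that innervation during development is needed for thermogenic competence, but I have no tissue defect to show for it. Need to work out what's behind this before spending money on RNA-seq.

My best bet is that the mutants' circulation can't support thermogenesis under pentobarbital, which depresses both cardiac output and breathing. The fiber loss includes the heart, so they probably can't compensate, and brown fat needs a large blood flow however it is stimulated. Normal tissue, a lower baseline and the death all fit, though one death proves little.

I'll test them awake first: habituated, at 30 °C, settled for about 90 minutes, with saline and CL 1 mg/kg s.c. in a crossover several days apart, comparing quiet periods over three hours. A much smaller gap would implicate the anesthetic. Any further anesthetized runs get a lower, titrated dose, with heart rate, oxygen saturation, core temperature and ideally blood pressure recorded. Those can test the circulatory explanation but may still underestimate capacity.

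If a gap survives, I'll measure CL-stimulated respiration in isolated brown adipocytes, since glycerol release doesn't test for an oxidative defect. If that's normal, drug or fuel delivery comes next. I'll measure plasma glycerol and fatty acids before and 20 minutes after CL, and try intravenous dosing if the rise is weak. A normal rise would send me to brown fat perfusion by contrast ultrasound, since circulation could be limiting even awake.

RNA-seq waits unless those cells fail. The developmental claim comes out of the draft now, because the nerves are also missing during the test, and separating the two would take an adult denervation comparison. I'll report the death with its genotype.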